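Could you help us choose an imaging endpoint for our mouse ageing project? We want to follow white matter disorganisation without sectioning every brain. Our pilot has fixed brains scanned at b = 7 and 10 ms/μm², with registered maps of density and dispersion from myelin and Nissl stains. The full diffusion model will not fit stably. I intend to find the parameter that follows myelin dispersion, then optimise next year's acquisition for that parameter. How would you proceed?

Before committing scanner time, separate dispersion from myelin density, because your disorganised voxels are probably also your least myelinated. Used alone, dispersion would pick up density's small effect on the spherical mean. That can point firmly to extra-axonal fraction, and you would optimise the whole project for the wrong quantity.

Start by checking the stain correlations. Then regress each shell's l=0 and l=2 measures on all four centred maps simultaneously, keeping an intercept. Scale the myelin dispersion coefficient by its 0.1th to 99.9th percentile range, giving Δy, and estimate its covariance C by voxel bootstrap.

From around 20,000 prior draws suited to fixed mouse tissue, learn the mean μ and covariance Σ of the signal derivative for each parameter or fraction swap, given your intercept. Rank them using Δy ~ N(aμ, a²Σ + C), integrated over a of either sign.

Adopt orientation dispersion if it wins, its predicted pattern fits, and the adjusted shell means stay level. Do not use Nissl dispersion as a stand-in. Support for this approach is thin, so confirm the choice in each pilot brain.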